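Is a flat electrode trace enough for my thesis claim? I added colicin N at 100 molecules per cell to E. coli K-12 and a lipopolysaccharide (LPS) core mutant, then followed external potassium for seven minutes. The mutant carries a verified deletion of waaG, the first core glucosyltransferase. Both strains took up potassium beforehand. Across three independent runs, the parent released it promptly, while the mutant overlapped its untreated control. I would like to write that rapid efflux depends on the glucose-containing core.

Yes, that reading is sound. Mutants of this kind become misleading when the deleted gene merely supplies a sugar precursor, as galU does. Some sugar may then still reach the LPS, and a small remainder of receptor could support nearly normal efflux. Trouble also arises when a strain is labelled negative from growth tests alone.

Your deletion removes the transferase itself, so the first glucose is not attached however much precursor is available. You have also established the lack of response in the very assay your claim concerns, using cells that had potassium to lose.

Go ahead with the ordinary analysis. Zero each trace at colicin addition, subtract the matching untreated drift, and divide the mutant's corrected initial slope by the parent's. Show the ratios from all three runs and describe the mutant as a non-responder under these conditions.

State the dose and the seven-minute window in your sentence. A flat short trace does not establish normal growth afterwards, but your claim is about rapid efflux and stands as written.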